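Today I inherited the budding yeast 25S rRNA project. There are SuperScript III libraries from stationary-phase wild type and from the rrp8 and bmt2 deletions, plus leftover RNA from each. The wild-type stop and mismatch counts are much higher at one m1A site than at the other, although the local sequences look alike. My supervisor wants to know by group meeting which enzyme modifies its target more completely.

I cannot answer that from the counts. The polymerase can copy m1A correctly, and similar surroundings do not guarantee that it does so equally often. Equally methylated sites could differ in signal by a factor of two or more.

I will compute s = a + (1 − a)m, where a is the fraction of reads covering the 3′ neighbour that end there and m is the site's mismatch fraction. Each deletion supplies its site's background. Provided stopped and extended cDNAs are recovered equally, my slide can say “between corrected s and 100%”, with no provisional winner.

The answer needs nucleoside LC-MS on 25S purified from the leftovers, with an isotope-labelled internal standard. Multiplying m1A/A by the adenosine count gives m1A per molecule. Each deletion leaves only the other site, so the two mutants should sum to wild type, allowing roughly 10% error.

Evidence for this bias is limited, so I have no correction factor to borrow. Dividing s by measured occupancy will give me one for each site under our protocol.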